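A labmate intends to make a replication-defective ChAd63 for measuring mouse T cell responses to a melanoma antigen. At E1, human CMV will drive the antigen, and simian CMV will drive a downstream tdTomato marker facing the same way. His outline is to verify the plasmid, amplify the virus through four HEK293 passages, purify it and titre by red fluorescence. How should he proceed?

Put the antigen and marker in separate vectors and titrate the mix. With his layout, the upstream gene can virtually vanish within three passages, probably because the two promoters recombine, and red fluorescence would not establish that it remains.

If both genes must travel together, try CMV with EF1α, which suits mouse work but possibly not a clinical vaccine. Cut out the antigen gene from purified viral DNA and parental plasmid, and compare adjacent lanes. Immunise only if the gene band is undiminished and no new bands appear.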